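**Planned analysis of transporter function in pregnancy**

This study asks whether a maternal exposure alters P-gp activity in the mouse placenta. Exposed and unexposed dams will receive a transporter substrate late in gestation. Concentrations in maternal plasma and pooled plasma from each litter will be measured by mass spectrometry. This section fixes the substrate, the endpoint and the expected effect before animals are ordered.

**Substrate.** We will use paclitaxel because it is lipophilic and too wide, in principle, for gap junction pores. Such pores couple the two syncytial layers on either side of placental P-gp. The customary probe, digoxin, is narrower and less membrane-permeable, and apparently escapes efflux through them, inviting a false negative.

**Expected effect.** Sample size will rest on a fold change of R/[1 + a(R − 1)], where R is the steady-state knockout-to-wild-type ratio and a is residual activity. Taking R as roughly 7 on day 17.5 and a as 0.5 gives 1.75. Digoxin would offer under 1.2.

**Endpoint.** After infusion to a confirmed plateau, each litter's fetal-to-maternal ratio will be scaled by fu(fetal)/fu(maternal). These unbound fractions will come from equilibrium dialysis in each arm. Gestational age will be matched because fetal albumin rises rapidly.

**Interpretation.** Evidence for the pore explanation is indirect, so attribution will rely on inhibitor controls and labyrinth MDR1A and MDR1B levels. Conclusions will apply to mice only.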